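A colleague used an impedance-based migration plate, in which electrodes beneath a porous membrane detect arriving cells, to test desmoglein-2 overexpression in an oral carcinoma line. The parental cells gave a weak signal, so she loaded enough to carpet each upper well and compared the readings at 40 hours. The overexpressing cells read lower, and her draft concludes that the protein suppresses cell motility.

Review: Electrodes under a membrane only register cells that get through. In crowded wells, extra adhesion can keep cells together above it, so a faster line may read lower.

Repeat at about 6 × 10⁴ cells per cm² of membrane, equivalent to 2 × 10⁴ per 24-well insert, beside wells seeded ten times as heavily. Take the earliest usable reading, checking in matching clear inserts that both sparse lines remain mostly single. Add replicate wells before adding cells. Compare test-to-control ratios at that time. If density changes the ratio, report both and judge individual motility from the sparse wells.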